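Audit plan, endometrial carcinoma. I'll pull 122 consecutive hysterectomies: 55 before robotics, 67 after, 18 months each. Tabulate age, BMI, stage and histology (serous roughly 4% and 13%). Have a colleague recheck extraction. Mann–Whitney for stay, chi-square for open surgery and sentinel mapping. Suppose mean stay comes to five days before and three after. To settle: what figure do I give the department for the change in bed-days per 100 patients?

Converting stay into bed-days is a method built for complete admission counts. It relies on every patient being included and on using the arithmetic mean, since mean stay multiplied by patient number equals total bed use. Consecutive hysterectomies summarised by their means meet both conditions. Skewed stays do not upset that identity, and expressing the result per 100 patients removes the difference between 55 and 67 cases. Mann–Whitney compares ranks and plays no part in the conversion.

Comparing periods additionally relies on similar case mix if the change is to be credited to robotics. Serous carcinoma rises from about two patients to about nine, and may require more extensive staging and longer admission. However, a nine percentage point shift would need serous cases to differ by about 22 days each to account for a two-day change. If they stay roughly two or three days longer, the effect is only about 0.2 to 0.3 days per patient. It also works against the later period, slightly masking the improvement.

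Discharge practice or sentinel mapping may have changed over the same years. That could affect how much credit belongs to the robot, but it cannot alter the number of bed-days actually used, which is what the department is asking for.

The figure to give is 200 fewer bed-days per 100 patients, from 500 to 300, a 40% reduction. It should be described as the observed change in hysterectomy admission bed use after robotics was introduced.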